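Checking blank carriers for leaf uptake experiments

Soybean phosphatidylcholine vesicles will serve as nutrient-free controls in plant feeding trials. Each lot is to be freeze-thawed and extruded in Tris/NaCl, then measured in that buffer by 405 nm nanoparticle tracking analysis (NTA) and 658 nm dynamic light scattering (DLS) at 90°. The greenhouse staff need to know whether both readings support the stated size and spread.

1. Fit DLS runs by cumulants to obtain the diameter and polydispersity index (PDI).
2. Exclude short NTA tracks, because they add width.
3. Estimate the distribution by iterative maximum likelihood, which matches PDI better than sizing tracks individually.
4. Leave it number-weighted. For these vesicles, intensity conversion hardly reconciles the means and overstates uniformity relative to DLS.
5. On the lot sheet, pair the NTA mean with the DLS diameter, and the NTA variance divided by its squared mean with PDI.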